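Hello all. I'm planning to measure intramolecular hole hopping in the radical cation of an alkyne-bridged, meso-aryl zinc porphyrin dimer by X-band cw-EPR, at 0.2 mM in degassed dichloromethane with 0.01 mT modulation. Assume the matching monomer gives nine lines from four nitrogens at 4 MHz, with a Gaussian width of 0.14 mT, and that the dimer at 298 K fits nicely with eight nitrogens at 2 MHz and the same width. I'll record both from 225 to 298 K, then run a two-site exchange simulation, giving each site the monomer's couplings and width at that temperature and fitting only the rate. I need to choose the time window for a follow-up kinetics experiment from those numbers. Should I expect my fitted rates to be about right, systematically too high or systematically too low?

Halving the nitrogen coupling while doubling the number of nuclei is the expected result of fast sharing between two porphyrins, so a two-site model is reasonable. Modulation at 0.01 mT is too small to distort a 0.14 mT line. Intermolecular exchange should be minor at 0.2 mM, and recording the monomer at each temperature accounts for much of the ordinary variation in width.

The difficulty is what that width represents. A Gaussian shape in fluid solution points mainly to unresolved hyperfine structure, here plausibly from the porphyrin and meso-aryl protons. Hopping averages those couplings just as it averages the nitrogen couplings. Twice as many protons at half the coupling reduce their contribution to the width by a factor of √2. If protons account for all of the monomer width, the dimer should approach about 0.10 mT in the fast limit.

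The proposed simulation instead treats 0.14 mT as a fixed broadening that exchange cannot narrow. The good fit at 298 K does not validate that choice, since an underlying width near 0.10 mT plus residual exchange broadening could look much the same, especially with nitrogen splittings of only 0.07 mT. Because the model has already assigned too much width to each site, it leaves too little for exchange. In the fast regime, exchange broadening varies inversely with rate, so the fit compensates by making hopping too fast. Near room temperature it may return an effectively unbounded rate, while the error should shrink as cooling makes exchange broadening dominant.

The fitted rates should therefore be expected to be systematically too high, and the inferred hopping times too short. Confidence in the direction is fairly high, provided the width is mostly unresolved hyperfine structure, but the size cannot be fixed from these data. The kinetics window should be chosen after refitting with the proton couplings included explicitly in the exchange.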